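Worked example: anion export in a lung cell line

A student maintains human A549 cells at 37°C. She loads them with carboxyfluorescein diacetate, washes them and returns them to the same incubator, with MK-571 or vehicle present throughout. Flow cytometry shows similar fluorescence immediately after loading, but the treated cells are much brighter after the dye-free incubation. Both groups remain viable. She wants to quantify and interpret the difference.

The ordinary interpretation holds: MK-571 has slowed export of the dye. Assaying at growth temperature can be a problem for organisms cultured in cooler conditions. In Trypanosoma cruzi epimastigotes, for instance, inhibition that is faint at 27°C can become obvious at 37°C. The student's cells already grow and are assayed at 37°C, and her populations separate clearly. She has no reason to add a warmer arm, which would risk heat stress.

She should calculate an efflux index for each group by dividing its median fluorescence after loading by its median after the dye-free period. A lower value with MK-571 means less dye was lost. The final treated median divided by the final vehicle median gives the inhibition index. She can also report the percentage of treated cells above the vehicle's 95th percentile, less the vehicle's own percentage.

Because loading was similar and viability was preserved, the result supports ABCC-like transport. Assigning that activity to a particular protein would require further evidence, such as a specific knockdown.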